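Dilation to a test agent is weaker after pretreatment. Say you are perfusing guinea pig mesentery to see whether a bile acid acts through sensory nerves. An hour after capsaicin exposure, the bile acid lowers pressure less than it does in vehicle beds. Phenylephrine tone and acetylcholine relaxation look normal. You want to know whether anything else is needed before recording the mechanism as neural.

Most people would repeat the acetylcholine dose and accept a normal response as proof of healthy endothelium. However, sensory CGRP released by capsaicin can suppress endothelial nitric oxide (NO) while a prostanoid keeps total relaxation unchanged. This is known from rat mesentery, so check whether your guinea pig beds behave that way.

1. Prepare capsaicin and vehicle beds, both timed to the bile acid dose.
2. Perfuse 10 µM indomethacin for 15 minutes and continue it throughout. Without it, a prostanoid could still conceal the loss.
3. Constrict with 70 mM KCl, reducing sodium equally, to suppress hyperpolarization-dependent relaxation.
4. Apply 100 nM acetylcholine for one minute, and compare relaxation as a percentage of the constriction.

Equal, clear responses make NO loss unlikely, and you can proceed. For a reduced response, apply the NO donor SNAP (300 nM, two minutes). If that is also weak, troubleshoot the muscle or preparation. If it is normal, record an endothelial deficit, label the dilation "capsaicin-sensitive", and seek confirmation by denervation without capsaicin.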